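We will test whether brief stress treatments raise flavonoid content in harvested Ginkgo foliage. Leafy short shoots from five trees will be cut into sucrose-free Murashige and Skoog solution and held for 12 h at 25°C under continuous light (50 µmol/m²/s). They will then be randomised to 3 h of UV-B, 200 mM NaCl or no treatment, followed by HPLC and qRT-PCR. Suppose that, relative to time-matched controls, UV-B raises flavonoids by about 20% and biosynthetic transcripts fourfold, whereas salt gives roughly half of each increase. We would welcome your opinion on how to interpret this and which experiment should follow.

A fourfold transcript rise with a 20% product gain is coherent, because transcripts respond quickly while new flavonoid adds to a large existing pool. You might worry that the cut, sugar-free shoots are dying, but 15 hours in solution under light is mild for leaves with their own reserves. Your time-matched controls share the wounding, and strong transcript induction argues against serious deterioration.

Water loss could inflate content per fresh mass, particularly with salt, where roughly 9% loss of leaf weight would mimic the whole gain. Expressing content per dry mass removes that concern, and drying alone would not explain the transcripts. Salt also has to travel through the stem, whereas UV-B reaches the leaves at once, so the ranking applies only to these doses and this timing.

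I would read the result as both treatments stimulating flavonoid accumulation, probably through increased synthesis, with UV-B more effective under your conditions. Next, run a UV-B dose and recovery experiment, sampling at about 0, 3, 9, 24 and 48 hours after exposure, with matched controls. Measure individual flavonoids per dry mass, transcripts and Fv/Fm for damage. That will show whether the transcript rise yields a larger, lasting gain, and when to collect the leaves.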